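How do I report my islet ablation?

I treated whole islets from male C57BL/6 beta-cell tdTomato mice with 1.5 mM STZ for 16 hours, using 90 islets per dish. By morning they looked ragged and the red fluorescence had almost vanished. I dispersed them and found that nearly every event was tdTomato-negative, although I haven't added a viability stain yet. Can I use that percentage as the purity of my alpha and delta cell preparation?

The combination of 1.5 mM and 16 hours stands out, because it can kill virtually the entire islet. Dying beta cells lose tdTomato, so your negative gate may be mostly dead cells of every kind. GLUT2 explains how STZ gets in, but non-beta cells are spared only in a tight range near 1 mM. Whether they die directly or because the islet collapses remains unknown.

Repeat with vehicle and 0.5, 1.0 and 1.5 mM freshly prepared STZ, since those boundaries are provisional and may shift in your hands. Spin down the culture medium together with the dispersed islets, and use a viability stain that outshines their autofluorescence. After removing debris, score cells as live red, live non-red or dead.

Report two numbers: the live red fraction of all cells relative to vehicle, and the live non-red fraction of all cells relative to vehicle. Beads will show whether recovery was similar. You want the first number down and the second around one. Purity among survivors alone can look excellent even when almost nothing survived.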